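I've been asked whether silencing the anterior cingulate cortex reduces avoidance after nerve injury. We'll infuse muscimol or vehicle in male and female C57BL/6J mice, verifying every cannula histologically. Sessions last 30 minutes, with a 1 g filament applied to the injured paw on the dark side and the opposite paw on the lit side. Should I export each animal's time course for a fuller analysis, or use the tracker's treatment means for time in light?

Misplaced cannulas would be most people's first worry, but histology will catch those.

What bothers me is how much a treatment mean collapses. Add together contributors that behave differently, and something pronounced in a few becomes faint in the whole. I remember this from models of visual neurons: a flashed bar drives many overlapping inputs, and their sum hides the individual differences that can make the cell prefer one direction of movement.

My contributors are two sexes, each followed from early to late in a session. There is some evidence, sparse and unexplained, that control females may not develop avoidance with this stimulus although males do, and that their session totals still look alike. If so, silencing would have no avoidance to remove in my females. I could end up assigning the cortex a minor role, or a male-only one, because of a limitation of the test.

I'll take the time courses, since I need to see vehicle mice of each sex moving toward the light before I interpret muscimol. I'll plot six five-minute bins per mouse and subtract the first percentage from the last. Each sex's controls should prefer the dark overall, with most individuals rising and a confidence interval that supports a positive shift. Where that holds, I'll compare muscimol and vehicle shifts directly. I'll combine the sexes only if both qualify and respond similarly. If one doesn't qualify, I'll show its data and mark the effect of silencing as inconclusive.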